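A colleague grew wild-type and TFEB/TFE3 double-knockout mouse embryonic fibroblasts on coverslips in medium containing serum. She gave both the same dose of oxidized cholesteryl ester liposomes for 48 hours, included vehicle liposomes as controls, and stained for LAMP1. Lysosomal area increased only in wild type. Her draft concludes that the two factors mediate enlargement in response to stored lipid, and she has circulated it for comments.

The draft needs evidence that the knockouts stored any lipid. Although TFEB and TFE3 are known as stress factors, fibroblasts lacking them can take up less even when fed, accumulating less dextran and no detectable extra cholesterol from liposomes. Undelivered cargo would produce these same images. The evidence is narrow, does not separate uptake from retention, and varies across laboratories, so she should establish the deficit in her own pair.

I recommend the following work, with steps 2 and 4 mattering most.

1. Vary dose and time in both lines with matched vehicle, extending the knockout doses upward.
2. Wash the cells and quantify the ester or total cholesterol, including early samples before degradation differences matter. Load is treated content minus vehicle content, each per milligram of protein. Confirm that labeled cargo reaches lysosomes. Albumin uptake and scavenger receptor levels are unreliable substitutes.
3. Give a short pulse of dextran bearing a pH-insensitive dye. Expect dimmer knockouts, and use shared settings that keep them above background without saturating wild type.
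4. Pick each line's concentration to give the same load, preferably at several levels. Adjust concentration before duration, since time also affects enlargement. Check vehicle toxicity throughout, and keep an equal-dose arm.
5. Measure load again in the main experiment. Within the overlap, fit area = genotype + load + genotype × load. A common curve suggests that delivery explains the protection, while distinct curves support her interpretation.
6. If no overlap is achievable, call the question unresolved. Try another delivery route, or load cells before acutely depleting the factors.
7. Look for nuclear translocation and target gene induction in wild type, since their absence would weaken her claim. Rescue alone cannot settle it, because it might merely restore uptake.

For now, her images address the total effect of the knockout, including any effect on delivery.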